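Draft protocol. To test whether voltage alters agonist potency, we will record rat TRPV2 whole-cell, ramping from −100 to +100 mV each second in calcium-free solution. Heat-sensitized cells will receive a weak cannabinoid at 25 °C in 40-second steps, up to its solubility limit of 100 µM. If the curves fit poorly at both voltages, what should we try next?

Comments. The draft pairs short exposures with a stimulus that cannot be increased further. If such a stimulus acts slowly, every point is collected unfinished, and extra replicates merely reproduce the shortfall.

For unknown reasons, this channel's cannabinoid current can keep rising for minutes at 25 °C, even after sensitization. You would underestimate both curves and might read unequal lag as voltage-dependent potency. Priming can leave the speed problem unsolved, so combine it with warm recording:

1. Patch one cell per coverslip and hold at −70 mV without agonist.
2. Ramp once to about 60 °C at 5 °C/s.
3. Maintain a subthreshold 42 °C and record a stable baseline with your voltage ramps.
4. Apply 10, 30, 60 and 100 µM, each to a plateau.
5. Subtract the baseline and fit each voltage separately, leaving the EC50 unresolved if the curve still rises steeply.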